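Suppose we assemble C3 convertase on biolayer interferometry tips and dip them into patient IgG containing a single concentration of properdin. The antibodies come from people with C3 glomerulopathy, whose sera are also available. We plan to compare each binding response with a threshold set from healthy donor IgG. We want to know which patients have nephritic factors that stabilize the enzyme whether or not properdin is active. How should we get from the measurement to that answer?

Start with what a positive response means. Let B be the specific binding without properdin, f(P) the fraction remaining at properdin concentration P, and T the threshold. A sample is positive whenever B × f(P) > T. An antibody that starts at ten times the threshold therefore stays positive after losing four-fifths of its binding. Nothing in this inequality requires it to stabilize convertase in serum.

The gap is real in ELISA. There, 2 µg/mL properdin removes only part of the binding, and most sera that work only under properdin blockade remain positive. Whether tips do the same is a matter for a direct test. Nor is f(P) < 1 sufficient, since independent antibodies also lose ELISA binding, only more gradually.

Independence means function in two states, so both must be measured. Whole serum supplies just one, in which inhibited factors look negative. The procedure follows.

1. Choose several samples that bind on the tips with properdin, and mix their sera 1:1 with normal serum.
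2. Run the two-step rabbit erythrocyte hemolytic assay with and without the properdin blocker Salp20, at 6.25 µg/mL of undiluted serum.
3. Score unblocked reactions at 30 and 40 minutes and blocked ones at 50 and 60, dividing by the matching pooled normal serum result.
4. For each condition, set the cutoff at the healthy donor mean plus three standard deviations. Remove outliers, as some healthy people carry the activity.
5. Assign independent if both conditions are positive, dependent if only the unblocked one is, and inhibited if only the blocked one is. Any inhibited sample rules out inferring independence from the tips.

For support, estimate f(P) at zero and 0.5–4 µg/mL properdin. Subtract the C3b-only response, divide by the zero-properdin value, and fit a three-parameter logistic curve. Half-loss concentrations may shift between formats, so compare with functionally typed samples on the same instrument.

We will list as independent only those patients whose sera stabilize convertase in both conditions.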